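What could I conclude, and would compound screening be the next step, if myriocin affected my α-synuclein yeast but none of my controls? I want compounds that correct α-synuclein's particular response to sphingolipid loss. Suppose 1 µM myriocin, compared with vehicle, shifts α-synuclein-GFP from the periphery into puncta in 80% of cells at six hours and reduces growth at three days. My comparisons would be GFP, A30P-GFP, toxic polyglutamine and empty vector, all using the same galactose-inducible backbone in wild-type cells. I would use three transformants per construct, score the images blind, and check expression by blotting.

Once galactose is added, a newly made α-synuclein-GFP molecule finds the inner face of the plasma membrane and settles there through its amphipathic helix. Myriocin then slows sphingolipid synthesis. Over the next hours, lipid packing, sterol organization and vesicle traffic change around it. By six hours it is in a punctum, perhaps because it has clustered, or perhaps because the membrane it binds has been internalized or stranded inside the cell.

When I follow the controls through those hours, they have a different experience. GFP is soluble. A30P binds membranes poorly and is largely cytosolic in yeast. Polyglutamine aggregates away from the plasma membrane, and empty vector gives nothing to image. None starts at the periphery, so none could leave it, even if myriocin displaced many proteins from that surface.

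Three transformants make a clonal accident unlikely, blind scoring handles observer bias, and the shared backbone and blots address altered expression. I would therefore believe the 80%. Unaffected polyglutamine cells would also argue against myriocin simply finishing off any sick strain. But reduced growth at three days need not result from puncta at six hours, so it cannot establish their specificity.

I could conclude that myriocin redistributes α-synuclein and impairs growth in cells expressing it, plausibly through membrane binding. I could not yet call the redistribution particular to α-synuclein, and a screen would risk collecting compounds that restore membranes generally or merely blunt myriocin.

Before screening, I would add one unrelated peripheral membrane protein, such as a GFP fusion of the Spo20 amphipathic helix, on the same backbone, with comparable expression and a clear peripheral signal in vehicle, and run it through both readouts. If it stays peripheral and its cells grow like the other controls while α-synuclein responds, I would proceed to the screen. If it also relocates or sensitizes growth, I would treat that readout as a general membrane response and screen only on one that still separates the two proteins, holding off if neither does.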